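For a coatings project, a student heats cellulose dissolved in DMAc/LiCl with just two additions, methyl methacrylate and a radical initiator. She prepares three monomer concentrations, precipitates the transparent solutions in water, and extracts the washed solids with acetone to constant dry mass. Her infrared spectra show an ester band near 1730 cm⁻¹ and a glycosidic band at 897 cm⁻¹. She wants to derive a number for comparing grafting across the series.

Use R = A(1730)/A(897) from the existing spectra. Each baseline-corrected absorbance equals absorptivity times concentration times path length. Division cancels the path length, leaving R proportional to (grafted polymer + retained free polymer)/cellulose.

With a divinyl crosslinker, insoluble microgel can dominate the second term and needs removing before precipitation. Her recipe has none, so the free polymer is uncrosslinked and dissolves in acetone. Extraction therefore makes that term small, and R approximately tracks grafted polymer per unit cellulose. It remains a relative index and does not itself prove covalent attachment.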